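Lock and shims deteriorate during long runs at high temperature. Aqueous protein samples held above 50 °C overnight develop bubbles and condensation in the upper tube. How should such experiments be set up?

Degas the sample and remove its headspace. Bubbles form as dissolved air leaves the warm solution, while water distils onto the cooler upper tube and shortens the column.

Degas under gentle vacuum for 10 to 15 minutes, avoiding foaming, then load about 300 µL into a D2O-matched Shigemi tube. Warm it for 15 to 30 minutes at the run temperature, or slightly above if the protein tolerates it. Expel any bubbles, seat the plunger and secure it with PTFE tape. Failing that, use an ordinary tube with 600 µL and a plug just above the liquid, or a valved tube, which stops evaporation to the outside but still allows condensation.

Equilibrate in the probe for 20 to 30 minutes before tuning and shimming. Raise the gas flow within the probe's limits to reduce temperature gradients, and use a spinner rated for the temperature. Enable automatic shimming during acquisition and keep the lock power below saturation. If the lock remains unsteady without bubbles, suspect convection and switch to a 3 mm tube with convection-compensated gradient shimming.

Acquire in blocks of one or two hours with a quick 1D between them, so a late failure costs only part of the night. Broadening of both the reference and protein signals points to shims or bubbles, whereas loss of protein signal alone suggests aggregation.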